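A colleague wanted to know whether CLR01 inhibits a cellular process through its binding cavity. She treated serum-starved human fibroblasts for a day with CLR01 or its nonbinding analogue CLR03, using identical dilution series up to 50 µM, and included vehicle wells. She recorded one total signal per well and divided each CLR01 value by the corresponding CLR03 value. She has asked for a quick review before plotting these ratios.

The upper ratios should wait, because they assume that a compound that cannot bind also cannot harm. In serum-free fibroblasts, CLR03 can depress viability beyond about 16.7 µM, although CLR01 is generally tolerated across this series. Losing cells shrinks the denominator. If CLR01 truly left 60% of the signal and CLR03 left 75% of the cells, the ratio would be 0.60/0.75, or 0.80, halving the apparent inhibition.

She should first find out how much CLR03 her cells tolerate, since the exact onset is poorly established. That means running MTT assays and nuclear counts for both compounds, with several doses between 15 and 50 µM, at her original density, medium and exposure time. A cutoff chosen beforehand, such as 90% of vehicle, gives each compound its own limit.

She can keep the ratios where both compounds pass. Above CLR03's limit, she should plot CLR01 relative to vehicle, show viability beside it, and state that the cavity's role was not tested there. Adding serum is no easy remedy, since it can abolish CLR01 activity.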